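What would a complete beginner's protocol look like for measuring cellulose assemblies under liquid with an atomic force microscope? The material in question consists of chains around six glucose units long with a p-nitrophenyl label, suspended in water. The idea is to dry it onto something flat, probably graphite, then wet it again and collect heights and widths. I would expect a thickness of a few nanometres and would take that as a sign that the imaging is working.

Use mica, and judge the imaging by whether outlines repeat. When this material is dried and rehydrated, graphite gives round features that the tip tracks poorly, while mica gives measurable sheets. Both the round features and single sheets are about 4 nm high, so your thickness test would pass images with unreliable widths.

Cleave a fresh mica surface of about 1 cm² and spread on 60 µL of aqueous suspension at about 4 mg/mL. Leave it in air at room temperature for 16 hours. Rinse it with deionised water, then remove droplets with a gentle stream of carbon dioxide. Run nail polish around the edge and, once that has set, add 220 µL of 50 mM sodium acetate at pH 5.0. This preparation works, although it has not been shown to beat dilute or never-dried deposition.

Scan in tapping mode, using a probe of about 0.25 N/m with a 5 nm tip radius. Expect both isolated sheets and overlapping aggregates. Scan each field again, and if the edges change, begin by reducing the force. Draw several height profiles across every isolated sheet that holds its shape. Describe the results as dimensions of mica-bound, dried and rehydrated sheets, since these need not represent everything in the tube. For shape in suspension, use cryo-electron microscopy.

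If you want to compare the supports, prepare one batch on both, plus a piece of graphite given only water. Treat all three alike and image several fields with one probe. Round features that also occur on the blank must not be counted as cellulose. If they occur only on loaded graphite, report a support-dependent appearance without assigning their identity. If neither support gives sheets, check the batch and deposition. Matching sheets let you use either support. If stable sheets appear only on mica, use it for every batch.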